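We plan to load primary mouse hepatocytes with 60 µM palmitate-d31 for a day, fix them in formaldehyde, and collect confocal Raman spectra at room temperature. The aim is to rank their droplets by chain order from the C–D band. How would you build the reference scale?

Your signal depends on how molecules sit together, which a recipe alone doesn't fix. Standards with plausible ingredients can settle into arrangements unlike the specimen's, and then give meaningless ranks.

In fixed HeLa cells, palmitate-loaded droplets have an ordered band that palmitic acid-d31/oleic acid mixtures don't reproduce, probably owing to poor mixing. I suspect your most ordered droplets would be misplaced too, though hepatocytes may process palmitate differently.

Start with the phospholipids DPPC-d62 and DOPC, which cover nearly the full HeLa range and put those droplets near pure DPPC-d62. Dry them from chloroform onto calcium fluoride at DOPC/DPPC-d62 ratios of 0–8, every 0.5, and check ten positions per spot. Then overlay droplet spectra from hepatocytes given palmitate with and without arachidonate. Adopt the scale only if it matches both groups within the scatter of your replicates.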